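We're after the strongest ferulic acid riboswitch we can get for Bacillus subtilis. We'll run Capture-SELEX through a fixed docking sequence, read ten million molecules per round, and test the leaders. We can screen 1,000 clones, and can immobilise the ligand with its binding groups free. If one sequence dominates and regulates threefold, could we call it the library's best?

Most people would worry about sampling noise, but ten million reads are ample to identify the leaders.

My concern is that you would rank a mixture after a step that recognises its members unequally. Poorly recognised members shrink, and the rest swell by default. In reptile blood, primers intended for the parasite Hepatozoon can favour a relative, giving a clean trace that hides a mixed infection.

Your capture oligonucleotide likewise favours accessible docking sequences. Aptamers that fold theirs away stay rare, so you could claim only the best of those tested.

In yeast, the aptamers that capture rejects can include the strongest regulator. The evidence is slim, and for Bacillus it's a suspicion to check. Take half the starting library through about ten column rounds, washing with twelve column volumes and eluting with roughly 500 µM ligand. Screen several hundred late-round clones, regardless of low read counts or inactive-looking pools. Retest outliers, then assay their hybridisation. If capture hid a better switch, it should regulate strongly and dock weakly.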